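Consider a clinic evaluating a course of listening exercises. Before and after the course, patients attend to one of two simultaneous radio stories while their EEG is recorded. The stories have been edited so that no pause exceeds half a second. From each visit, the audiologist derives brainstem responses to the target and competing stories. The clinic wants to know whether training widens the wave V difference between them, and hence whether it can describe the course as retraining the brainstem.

A change between visits is interpretable only if each visit's difference comes from the brainstem. Half-second pauses elicit large cortical responses as speech ends and resumes, and these depend on attention. In a deconvolved waveform they form a slow shift extending from negative lags through wave V. A patient who merely learns to concentrate may thus appear to have a changed brainstem. Subtracting one visit from the other does not help, because the shift itself may change.

For every session, mark silences longer than 490 ms in each story's separate audio. Replace the EEG with zeros wherever either story is marked, leaving the time axis intact, and deconvolve both responses from the result. Record the proportion zeroed, since heavy masking can reduce amplitudes. Within each visit, use identical passages as target and competitor in counterbalanced order, as sharing a narrator does not make passages equivalent.

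The shift has been little studied, so examine long negative lags at both visits. Test the training effect only after the baselines match, and use a Bayes factor to assess an apparent absence of change.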